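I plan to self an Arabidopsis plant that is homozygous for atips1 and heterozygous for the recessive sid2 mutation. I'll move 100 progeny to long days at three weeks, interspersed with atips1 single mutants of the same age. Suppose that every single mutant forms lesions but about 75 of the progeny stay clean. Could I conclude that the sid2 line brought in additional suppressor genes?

Most people would first suspect weak induction, but uniformly lesioned controls in the same trays would argue against that.

What concerns me is that your expected ratio rests on the word "recessive", which was earned for another trait in another background. Dominance can change with either. If a response needs a signal to pass a threshold, even the small shortfall in a heterozygote may switch it off.

Here the response is cell death and the signal is probably salicylic acid. The mechanism is unproven, and the evidence covers just one allele combination, but one defective SID2 copy prevents lesions in atips1. The heterozygous half of your family should therefore stay clean along with the homozygous quarter. You would be hunting extra genes to explain what sid2 does alone.

So no, three clean plants per lesioned one is the expected outcome of dominant suppression. Test your counts against both 3:1 and 1:3, and genotype both classes at SID2. Lesioned plants should have two functional copies, while the clean ones should be about two thirds heterozygous and one third homozygous mutant. Look for another suppressor only if an appreciable number of clean plants have two functional copies.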